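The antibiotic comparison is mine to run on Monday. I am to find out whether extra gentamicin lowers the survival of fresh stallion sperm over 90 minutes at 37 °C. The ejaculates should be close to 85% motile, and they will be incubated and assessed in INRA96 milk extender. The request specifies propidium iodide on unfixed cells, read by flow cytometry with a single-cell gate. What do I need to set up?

Fast stallion sperm and live staining make me stop for a moment. In Hanks' solution with lactate, pyruvate and albumin, that combination puts viability about 20–30 percentage points lower than motility, which cannot be right when swimming cells are alive. There I would compare the two figures and, on finding the gap, use a fixable dye, fix the cells and disperse them with Triton X and Accumax.

My sperm will be in INRA96 from start to finish, though. Stallion sperm do not show the deficit in that extender, and that holds whatever produces it in the Hanks' medium. Fixing and dispersing would add washes and bench time with nothing to correct.

I therefore need paired tubes from each ejaculate, with and without the extra gentamicin, and the same staining time for all. I will gate single sperm, take the propidium iodide-negative percentage as viability, and calculate the treatment difference within each ejaculate. I am booking the cytometer and running the live stain as requested.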